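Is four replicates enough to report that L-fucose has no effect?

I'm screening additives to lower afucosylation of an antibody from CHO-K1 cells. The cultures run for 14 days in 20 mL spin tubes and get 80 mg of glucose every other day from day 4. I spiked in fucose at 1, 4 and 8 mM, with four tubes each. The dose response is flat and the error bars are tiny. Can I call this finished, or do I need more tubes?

More replicates would only confirm that those spikes do nothing. Fucose can fail on top of a complete glucose feed and still work when swapped for a sizable portion of it, so try that before dropping it.

Keep each feed at 80 mg of total sugar, with fucose making up 0, 8, 17, 33 or 67% by weight. The 33% tubes, for example, get 26.4 mg fucose and 53.6 mg glucose every feed day. Keep an eye on osmolality, viability and leftover glucose. If glucose hits zero, cut the fucose share, since routine rescue shots change your ratio.

Score total afucosylated minus high-mannose glycans before normalizing, because fucose can move both. Pick the smallest share that does the job, probably a middle one. The top end can cost around a fifth of your titer.

Not every lab sees this benefit, and it isn't settled whether ratio, dose or timing drives it. You can check by giving extra tubes the same fucose schedule with the whole 80 mg of glucose. Verify any hit in pH-controlled reactors.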